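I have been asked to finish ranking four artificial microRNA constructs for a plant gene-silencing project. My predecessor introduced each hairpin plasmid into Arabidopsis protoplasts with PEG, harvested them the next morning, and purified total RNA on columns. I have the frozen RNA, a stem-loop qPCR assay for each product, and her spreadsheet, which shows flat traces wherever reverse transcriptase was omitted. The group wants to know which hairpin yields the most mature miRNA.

Those protoplasts received precursor-encoding plasmid only a day before harvest. Columns let DNA through, and these assays can read it as miRNA, so I might be ranking leftover plasmid. Her flat traces cannot reassure me, since that false signal mostly appears only after reverse transcription.

I will give half of each preparation DNase I and the other half identical handling without enzyme, then assay both. Taking ΔCt as target minus reference, 2^(ΔCt treated − ΔCt mock) estimates each construct's inflation. My ranking will come from the digested halves.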